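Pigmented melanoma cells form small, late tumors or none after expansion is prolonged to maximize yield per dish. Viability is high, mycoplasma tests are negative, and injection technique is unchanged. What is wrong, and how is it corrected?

The likeliest cause is that the cells are overgrown. Melanoma lines such as B16 establish best from actively dividing cultures. Crowding and exhausted medium slow their cycling and probably push them toward a more pigmented, differentiated state. Such cells still exclude trypan blue, so viability looks excellent while tumor formation suffers. Although B16F10 makes melanin, its pellet should be gray to white. A black pellet, dendritic cells, yellow or brown medium and slow regrowth after replating all support this explanation.

Correct it by staying below 80% confluence at every passage, harvesting at about 50 to 70% and getting the yield from more or larger flasks. Check daily and split by density, make the last split one or two days before implantation, and give fresh medium the day before. Because overgrown cultures may not recover fully, replace a blackened one even if viability is high. Start from an early vial and inject after three to five passages.

The second possibility is drift, if prolonged expansion also meant weeks of extra passaging. Splitting at lower density will not reliably reverse this, so the fix is a fresh thaw and a working bank with a fixed passage limit. Third, large, dense harvests take longer to process and clump more, reducing the dose actually delivered. Trypsinize briefly, strain before counting, hold the cells on ice, mix before loading each syringe and inject within about an hour. Recount the leftover suspension afterward to check for losses.

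To separate the first two causes, compare the current culture harvested dense, the same culture after two passages at low density, and a fresh early thaw, using about five mice each at the usual dose. Recovery at low density implicates crowding, whereas recovery only with the fresh thaw indicates drift or a lasting effect of overgrowth. If you simply need the model working again, test only the fresh thaw. Should that also fail, check for a changed serum lot or mouse supplier and obtain authenticated stock rather than raising the dose.

Record confluence and photograph the pellet at each spin, since darkening gives a warning before any mice are committed. Melanin itself may not be the cause, and color varies with line and medium. Outside B16F10 in DMEM, compare with a sparse culture of your own stock and relate color to tumor size before rejecting batches on it.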